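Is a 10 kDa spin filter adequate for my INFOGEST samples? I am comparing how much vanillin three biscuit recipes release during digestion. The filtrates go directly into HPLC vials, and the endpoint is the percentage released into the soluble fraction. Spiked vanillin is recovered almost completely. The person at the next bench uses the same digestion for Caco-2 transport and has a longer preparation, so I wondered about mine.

Yes, keep your filter. The concern with 10 kDa filtrates arises on living monolayers, where they can cause leakage despite normal viability. A 3 kDa cutoff often helps there, though results vary between labs and anyone adding cells should verify barrier resistance.

Your samples go straight to HPLC, so there is no barrier to damage, and your recovery is good. Multiply the filtrate concentration by the digest's liquid volume, divide by the vanillin in the starting biscuit portion, and multiply by 100. Then compare the recipes as planned.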